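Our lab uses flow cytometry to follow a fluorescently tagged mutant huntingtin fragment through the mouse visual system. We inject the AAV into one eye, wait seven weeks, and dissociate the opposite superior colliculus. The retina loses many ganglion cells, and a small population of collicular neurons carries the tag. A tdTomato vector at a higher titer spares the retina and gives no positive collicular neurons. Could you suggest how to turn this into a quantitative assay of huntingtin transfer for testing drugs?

Your cytometer cannot tell whether a neuron received the protein or made it. With ganglion cells dying, a leading explanation is that vector carried to their terminals escapes and transduces the colliculus. That could account for every positive event. The tdTomato result does not tip the balance toward huntingtin transfer, even at a higher titer, because a reporter confined to healthy axons can turn up downstream when they break down.

1. Titrate the huntingtin vector to establish toxic and subtoxic doses. Express ganglion cell survival as 100 × injected-eye count / other-eye count. In sectioned brains, assess retinal terminals with an anterograde tracer, since sprouting can hide losses in general synaptic stains.

2. Run both doses alongside tdTomato alone and tdTomato mixed with the toxic dose. Give the mixture priority, because it puts the reporter in a dying projection. Keep capsid, promoter and survival time constant, and give both tdTomato groups equal total particles.

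3. Gate on intact neurons and read both colors. If red neurons emerge only with degeneration, regard the spread as nonspecific and suspect vector release. If only huntingtin appears despite degeneration and a sensitive red channel, protein transfer becomes more credible.

4. Sort the positive neurons and assay them for vector genomes. Avoid whole colliculus homogenate, which includes retinal axons. Also perform in situ hybridization for transgene RNA on sections. Protein without either nucleic acid supports transfer. Do not skip this, as the case for vector release is indirect and red cells might have absorbed leaked reporter.

5. Measure retinal survival and transgene expression with every drug. Anything that keeps ganglion cells alive could shrink your positive population without affecting protein propagation.

For now, describe the readout as collicular neurons containing huntingtin after retinal degeneration, and say that it cannot separate transferred protein from transferred vector.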